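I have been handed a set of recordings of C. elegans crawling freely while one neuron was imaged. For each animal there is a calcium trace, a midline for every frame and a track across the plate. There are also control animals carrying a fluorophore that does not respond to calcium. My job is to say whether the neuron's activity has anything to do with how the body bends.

These shapes come from two things the worm does at once: it passes a regular wave down its body, and it adds bends to turn. When one strengthens, the other tends to weaken. If I only sum absolute angles, a neuron that accompanies a switch between them could look irrelevant. Signed averages and phase tests might miss it too, since the change need not favor a side or a point in the cycle.

So my main task is to separate the two. I will express each frame as a vector θ of about 24 signed angles and run principal component analysis on pooled wild-type postures, including travel and turns. Those components, the eigenworms, stay fixed for every animal.

The first two give me undulation, u = (θ·e₁)e₁ + (θ·e₂)e₂. Everything left, r = θ − u, is turning. Their amplitudes are U = Σ|uᵢ| and T = Σ|rᵢ|. I need to calculate Σ|θᵢ| as well, because it generally differs from U + T.

Can I trust the split? Four eigenworms should explain roughly 85% of the variance or more, u should show travelling waves whose frequency follows speed, and T should rise on curved paths. I will look at frames with high T for tracking mistakes.

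Next I will keep forward movement only, since reversals and pauses can have their own calcium signals and need their own analysis. I will average all three measures around calcium peaks, starting with comparison windows of one to two seconds and adjusting to the transients. Negligible whole-recording correlations are no reason to skip this.

An effect should recur across animals, exceed what time-shifted traces give and be absent from the fluorophore controls. Opposite changes would count as one finding and would leave command versus feedback unresolved. The neural evidence for this approach covers just one cell, and both of my modes may turn out flat.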